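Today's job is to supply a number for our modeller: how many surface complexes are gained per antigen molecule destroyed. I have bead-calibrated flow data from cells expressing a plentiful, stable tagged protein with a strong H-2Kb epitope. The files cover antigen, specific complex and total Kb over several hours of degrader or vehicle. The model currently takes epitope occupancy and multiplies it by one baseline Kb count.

The usual conversion fixes total Kb and lets peptides merely swap places, but that undercounts complexes if Kb grows. It can grow, because peptide supply may limit how much reaches the surface. I'll use calibrated complex counts directly, subtract stained antigen-free background, and divide the gain over vehicle by antigen molecules lost. Kb becomes a measured variable. I'll request H-2Db staining and treated parental cells, since both staying flat while Kb climbs would support peptide supply as the cause. Precedent is only one macrophage line, so our measurements must decide.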